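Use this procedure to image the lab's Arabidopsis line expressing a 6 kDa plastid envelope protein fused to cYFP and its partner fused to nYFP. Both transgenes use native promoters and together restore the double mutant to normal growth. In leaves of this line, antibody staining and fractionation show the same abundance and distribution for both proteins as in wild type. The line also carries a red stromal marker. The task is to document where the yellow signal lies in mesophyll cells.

Proceed with standard imaging of this single line. Exchanging fragments, moving tags and varying expression are needed when untested fusions might send a small membrane protein to only some of its destinations, or to the wrong one. Here the tagged proteins are functional and match their native counterparts in amount and location, so further constructs are unnecessary.

1. Grow plants under the line's usual conditions and sample leaves of the usual age. This keeps the material comparable with that used to characterize it.

2. Mount fresh tissue in water and view it promptly. Damaged cells autofluoresce and their plastids can swell.

3. Set the detectors using wild-type leaves and single-fluorophore samples, and collect channels sequentially. Chlorophyll and bleed-through could otherwise be mistaken for signal.

4. Record a noninteracting control at the same settings. This establishes the background from spontaneous joining of the YFP halves.

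5. Acquire about ten unsaturated regions from each of three independent sowings. Replication prevents one unusual plant from determining the answer.

6. Calculate Pearson and thresholded Manders coefficients, and run Costes randomization to assess chance overlap. Expect an envelope signal to overlap only partly with the stroma it surrounds.

7. Draw intensity profiles across individual plastids. Yellow peaks outside the red interior support an envelope location, although ordinary confocal imaging cannot resolve the two envelope membranes.

8. Take a brief time series of any puncta. Sustained movement with a plastid distinguishes attachment from a passing encounter.

9. Report the observed location with the construct details and the line's validation records. These let readers see why one configuration is sufficient.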